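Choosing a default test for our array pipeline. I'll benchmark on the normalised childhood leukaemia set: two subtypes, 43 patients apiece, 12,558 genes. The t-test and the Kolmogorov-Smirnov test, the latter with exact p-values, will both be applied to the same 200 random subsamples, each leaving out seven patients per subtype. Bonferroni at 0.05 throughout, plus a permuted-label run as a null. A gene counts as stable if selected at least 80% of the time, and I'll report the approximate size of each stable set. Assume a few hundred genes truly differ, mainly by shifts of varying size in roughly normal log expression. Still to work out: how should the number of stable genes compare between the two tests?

Each subsample has 36 patients per subtype, and your Bonferroni threshold is about 4 × 10⁻⁶. The t-test therefore needs a statistic near 5, or an observed shift of roughly 1.2 standard deviations. Kolmogorov-Smirnov (KS) needs a gap of about 0.6 between the empirical distributions, which typically takes a shift of roughly 1.4. It pays for its sensitivity to any difference in shape with lower power against normal shifts.

If this benchmark misled you despite a clean permutation run, I would look first at the discreteness of KS, since an overly conservative test passes a null check easily. Its statistic moves in steps of 1/36, so even exact p-values cannot use the full error allowance. However, adjacent steps in this tail differ only about fourfold in p-value, which costs at most roughly 0.1 standard deviations of detectable shift. That widens the gap somewhat without changing the ranking.

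The other thing the null cannot reveal is how much the subsamples overlap. Each retains 84% of the patients, so stability mostly means that a gene clears the threshold comfortably in this cohort. It would overstate reproducibility in new patients, but both tests share that advantage. The 80% rule simply raises each threshold by roughly another 0.1 standard deviations. Reversing the order would take many genes with heavy tails or differences in shape, which your assumptions make unlikely.

Expect the t-test to give the larger stable set, with the KS set mostly nested inside it. As a rough estimate, KS will retain half to three quarters as many genes, depending on how many shifts exceed about 1.5 standard deviations compared with about 1.3. Both sets will miss the weaker true differences, and both should be essentially empty with permuted labels. For data like these, the t-test is the sensible default.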